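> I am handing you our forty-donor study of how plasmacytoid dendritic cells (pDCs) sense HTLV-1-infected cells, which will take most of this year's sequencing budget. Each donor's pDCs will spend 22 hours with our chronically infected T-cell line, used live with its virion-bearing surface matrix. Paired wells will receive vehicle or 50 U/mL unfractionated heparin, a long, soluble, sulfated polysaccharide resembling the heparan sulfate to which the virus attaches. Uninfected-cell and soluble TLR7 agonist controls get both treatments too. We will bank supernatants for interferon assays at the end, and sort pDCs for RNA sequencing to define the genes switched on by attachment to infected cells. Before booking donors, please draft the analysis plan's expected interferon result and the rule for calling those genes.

The tempting prediction is that heparin competes with cellular heparan sulfate, prevents attachment and lowers interferon. Genes lost with heparin would then be attachment genes. Before writing that, I should consider what these chains will do in this particular well.

Heparin could alter pDC signalling, bind cytokines or interfere with the assay, but the treated TLR7 controls should expose those general effects. Carryover could inhibit reverse transcription, although sorting removes most of it and the controls share the exposure. Neither changes my plan.

The infected cells are different, because only they carry virions packed into a surface matrix. Heparin could strip some off, but nothing is washed away during these 22 hours. It is also long and multivalent, so one chain can bind both that matrix and proteins on a pDC. Something that blocks a free virion could therefore glue these cells together or cluster virus onto pDCs. I know that pDCs respond especially strongly to sustained contact with infected cells, and that HTLV-1 has receptors besides heparan sulfate. Neither control contains the viral matrix, so both could look clean while this happens.

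At 50 U/mL, heparin might instead saturate both surfaces and inhibit. Still, with other adhesion routes intact, a clean block seems doubtful. My expected result is that infected cells induce interferon, uninfected cells do not, and heparin fails to suppress the response and probably raises it. I am only moderately confident of that direction, but banking every supernatant would hide the answer until all forty donors were used.

I will therefore run the existing conditions on three or four donors first, measuring interferon immediately and counting pDC contacts with infected cells by imaging.

The gene rule will require at least twofold induction by infected over uninfected cells in vehicle, paired by donor, at a 5% false discovery rate. Those are infected-cell response genes. I will label a subset attachment-associated only if its heparin effect exceeds that in the controls and follows the measured change in contact, upward if contact rises. Booking waits for that pilot.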